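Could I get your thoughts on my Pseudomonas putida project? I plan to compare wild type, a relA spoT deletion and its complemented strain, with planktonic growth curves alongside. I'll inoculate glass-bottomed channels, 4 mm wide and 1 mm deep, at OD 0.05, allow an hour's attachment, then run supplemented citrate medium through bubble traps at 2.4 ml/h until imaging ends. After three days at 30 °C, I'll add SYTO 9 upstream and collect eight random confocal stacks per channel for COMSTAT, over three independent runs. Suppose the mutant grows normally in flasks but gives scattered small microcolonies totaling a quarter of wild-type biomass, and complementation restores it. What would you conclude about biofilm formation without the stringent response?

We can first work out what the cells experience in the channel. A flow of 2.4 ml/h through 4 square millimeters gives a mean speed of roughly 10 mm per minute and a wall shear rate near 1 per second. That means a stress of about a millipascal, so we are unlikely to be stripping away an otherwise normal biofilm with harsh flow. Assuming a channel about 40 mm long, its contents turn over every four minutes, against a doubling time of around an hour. That clears cells in midstream, but does it clear those lying on the glass? A micrometer above the floor, the liquid moves only about a micrometer per second, so settled cells and loose aggregates may linger without adhering. We never increase the flow, and SYTO 9 stains them whether or not they are attached or alive. Scattered small clumps are just what such a deposit would look like, and it could account for much of the mutant's quarter. Normal flask growth and complementation tie the defect to the deletion, but cannot tell us whether it is partial or nearly total.

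We should therefore withhold any claim that biofilm forms without the stringent response. I would flush all channels identically at a faster rate that leaves wild-type structures intact, then reimage the same fields with propidium iodide added. Only living clumps that withstand the flush should count as biofilm.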